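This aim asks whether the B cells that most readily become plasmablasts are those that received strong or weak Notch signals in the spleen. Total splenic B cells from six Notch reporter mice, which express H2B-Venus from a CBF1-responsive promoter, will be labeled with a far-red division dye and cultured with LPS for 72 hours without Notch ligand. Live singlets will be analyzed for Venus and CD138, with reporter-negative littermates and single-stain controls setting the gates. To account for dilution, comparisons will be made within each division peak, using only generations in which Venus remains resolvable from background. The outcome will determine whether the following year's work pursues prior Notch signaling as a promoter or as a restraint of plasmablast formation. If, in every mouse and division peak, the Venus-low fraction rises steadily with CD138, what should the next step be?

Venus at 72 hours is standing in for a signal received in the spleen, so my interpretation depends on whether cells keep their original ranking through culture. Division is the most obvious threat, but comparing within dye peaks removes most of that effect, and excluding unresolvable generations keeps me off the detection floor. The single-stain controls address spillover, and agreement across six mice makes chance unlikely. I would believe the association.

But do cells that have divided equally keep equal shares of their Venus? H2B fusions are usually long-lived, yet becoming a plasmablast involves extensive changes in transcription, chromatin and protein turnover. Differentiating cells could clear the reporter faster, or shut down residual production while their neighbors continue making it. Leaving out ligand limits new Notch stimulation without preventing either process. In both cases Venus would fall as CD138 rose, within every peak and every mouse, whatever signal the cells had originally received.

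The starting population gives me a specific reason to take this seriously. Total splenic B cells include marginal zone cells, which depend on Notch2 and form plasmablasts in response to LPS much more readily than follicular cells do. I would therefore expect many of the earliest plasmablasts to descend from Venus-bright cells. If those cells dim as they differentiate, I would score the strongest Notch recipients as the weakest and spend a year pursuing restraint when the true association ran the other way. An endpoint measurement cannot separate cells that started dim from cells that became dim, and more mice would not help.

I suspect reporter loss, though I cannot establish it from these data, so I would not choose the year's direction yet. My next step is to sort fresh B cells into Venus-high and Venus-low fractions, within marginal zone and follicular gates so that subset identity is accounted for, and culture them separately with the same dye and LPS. Knowing the starting fluorescence gives me a prediction to test, since dilution alone should halve the signal above background at every division. If CD138-high cells fall further below that prediction than their neighbors from the same fraction, differentiation is probably costing them reporter.

I must also qualify my expectation that marginal zone founders will be bright. It has been found experimentally that many are dim straight from the spleen despite strong expression of the Notch target Hes1, and that this dim group shows more signs of readiness to differentiate. That evidence is correlative and the cause is unclear, but it means that even Venus measured before stimulation may understate signaling in the best responders. I will therefore set aside some of each sorted fraction for Hes1 and Dtx1 qPCR. Neither gene is exclusive to Notch, but high expression in dim founders would stop me from calling them weakly signaled.

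The next step is thus to validate Venus as a record of signaling, both before culture and through differentiation. I will hold off committing the year to restraint, even if the dim founders produce more plasmablasts, until those results are in.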